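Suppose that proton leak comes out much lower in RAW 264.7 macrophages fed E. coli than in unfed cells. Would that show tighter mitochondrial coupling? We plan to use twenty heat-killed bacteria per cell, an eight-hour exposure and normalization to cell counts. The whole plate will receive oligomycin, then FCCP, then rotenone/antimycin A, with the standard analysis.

Most readers would ask about bacterial respiration, but your bacteria will be dead.

I'd look instead at the fact that leak is a small difference between two readings with a powerful treatment between them. Subtraction cancels their shared background only if it holds steady. Should it grow before the second reading, the difference shrinks with no change in what you meant to measure.

Here FCCP falls between the oligomycin and rotenone/antimycin A readings. With heavy mycobacterial infection, that sequence can send a macrophage's final oxygen consumption above baseline, probably via an oxidative burst, making both leak and basal respiration negative. Whether dead E. coli have that effect needs testing, but even a modest rise could pass for tighter coupling.

Before making the claim, you need a non-mitochondrial rate from matched cells that have never seen FCCP. Pilot fed and unfed cells on one plate, each with at least six standard wells and six receiving vehicle instead of FCCP. Matching final rates would support the standard analysis. Otherwise, average each condition's post-inhibitor minima from the vehicle wells, subtract that from its oligomycin minimum and last baseline, and judge coupling from the corrected leak as a fraction of corrected basal respiration.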